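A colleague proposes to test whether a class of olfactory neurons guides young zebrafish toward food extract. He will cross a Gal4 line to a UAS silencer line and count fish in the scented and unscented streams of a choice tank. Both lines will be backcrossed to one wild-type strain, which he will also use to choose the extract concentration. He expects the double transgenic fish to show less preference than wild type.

Most people would start with that wild-type comparison, perhaps adding Gal4 with an inactive silencer. Neither shows how fish behave when they carry the active silencer alone, so a weakly responding line could pass for a neuronal effect.

Backcrossing does not guarantee matching controls. In fruit fly larvae, UAS-TNT controls on w1118 can be less attracted to 1% propionic acid even though the background strain responds maximally. That does not establish a problem in fish, but it justifies a pilot.

He should raise three controls: Gal4 with inactive silencer, active silencer alone and inactive silencer alone. If they match wild type in shared sessions, his concentration stands. Should any respond weakly, stronger extract is the first thing to try, stopping at the lowest dose that clearly attracts all three.

He should then test these alongside the silenced fish, calculate (scented − unscented)/(scented + unscented) for each group, and apply ANOVA with post-hoc tests. I recommend accepting a contribution at that dose only if silenced fish score below both the active silencer alone and Gal4 with inactive silencer.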